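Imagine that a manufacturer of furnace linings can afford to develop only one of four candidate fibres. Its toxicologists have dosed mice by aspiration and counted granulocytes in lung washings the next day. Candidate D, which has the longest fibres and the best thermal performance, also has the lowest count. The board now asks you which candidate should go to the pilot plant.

Most of you would pick D. But washing samples only the cells that come loose, and lungs congested by long fibres may release few. Your apparent winner could be the most inflammatory candidate. We don't know how often that happens, so look. Get unlavaged lungs from every group, at the same dose and time, and score all lobes blind for infiltrates, granulomas and thickening. Rank on tissue and counts together. If D's lesions are severe, tell the board its rank is unresolved. If both are low, you have shown only acute mildness.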